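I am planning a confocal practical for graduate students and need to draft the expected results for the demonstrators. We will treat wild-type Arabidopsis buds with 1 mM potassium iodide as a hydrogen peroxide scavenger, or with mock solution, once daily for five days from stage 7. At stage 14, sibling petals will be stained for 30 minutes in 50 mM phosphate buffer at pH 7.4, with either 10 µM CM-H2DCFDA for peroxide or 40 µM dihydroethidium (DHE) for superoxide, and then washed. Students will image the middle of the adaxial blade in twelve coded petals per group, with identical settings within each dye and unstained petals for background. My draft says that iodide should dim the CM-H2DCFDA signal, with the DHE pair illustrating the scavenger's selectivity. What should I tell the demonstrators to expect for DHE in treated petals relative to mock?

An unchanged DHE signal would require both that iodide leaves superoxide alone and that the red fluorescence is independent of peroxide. Neither is safe to assume, and the first matters more here. Petals that develop under daily iodide treatment can end up with a stronger DHE signal than mock petals. That has been observed experimentally in this tissue and could not be read off the reaction scheme, in which peroxide lies downstream of superoxide. The cause is unsettled, and the evidence is qualitative, so I cannot give you a fold change. Nor do all labs see the same direction, since superoxide staining can fall in iodide-treated roots.

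As for the second condition, peroxide and peroxidases can contribute to DHE oxidation, so students should treat the red signal as a relative indicator. Losing that contribution would dim the petals, though, and would not explain away a brighter image.

I would drop the selectivity wording and write that treated petals are likely to be dimmer with CM-H2DCFDA but brighter with DHE, consistent with superoxide rising as peroxide falls. Have the demonstrators choose the shared DHE settings on treated petals to avoid saturation. Rehearse the full five-day treatment with both stains once, and put the direction and size you find into their notes.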